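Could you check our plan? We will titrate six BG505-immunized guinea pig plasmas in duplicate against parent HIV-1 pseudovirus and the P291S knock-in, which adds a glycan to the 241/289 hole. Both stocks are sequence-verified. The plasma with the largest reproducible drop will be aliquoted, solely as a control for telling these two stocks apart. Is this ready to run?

Your comparison relies on one alteration, and an alteration can disable several things that share a structure. Replacing trypsinogen's leading segment, for example, changes its activation site but also lowers yield, possibly through poorer folding. Similarly, P291S blocks neighboring C3/V4 antibodies as well as hole antibodies, so using it to assign epitopes overcounts hole responses.

That error requires you to attribute the drop to a particular site, and you only need to distinguish two stocks. Your best plasma may well recognize C3/V4, and it would serve equally well. Run the titrations as planned, divide mutant ID50 by parent ID50, and aliquot the plasma with the lowest consistent ratio as your P291S-sensitive control.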